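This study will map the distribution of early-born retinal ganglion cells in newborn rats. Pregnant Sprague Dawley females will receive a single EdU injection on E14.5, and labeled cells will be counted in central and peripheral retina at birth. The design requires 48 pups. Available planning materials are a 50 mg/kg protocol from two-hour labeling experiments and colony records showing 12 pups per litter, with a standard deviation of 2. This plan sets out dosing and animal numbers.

We will reduce the dose to 25 mg/kg before considering extra dams. Higher doses, although tolerated for hours, can reduce litters by term and make colony averages overestimate yield. At 10 to 25 mg/kg, neurons generally label well and litters stay near normal.

Requiring 12n − 1.645 × 2 × √n ≥ 48 gives five pregnant dams for approximately 95% assurance. Because the threshold is uncertain and retinal signal needs confirming, orders will be staggered and the first litters checked for both size and staining. Small litters with bright labeling will prompt a move toward 10 mg/kg.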